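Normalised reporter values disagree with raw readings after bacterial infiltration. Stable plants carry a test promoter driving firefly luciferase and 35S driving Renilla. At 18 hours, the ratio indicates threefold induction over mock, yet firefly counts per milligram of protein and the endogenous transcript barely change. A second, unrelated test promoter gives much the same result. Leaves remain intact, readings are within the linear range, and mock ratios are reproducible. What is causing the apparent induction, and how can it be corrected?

Most likely your Renilla signal is falling. Firefly and the endogenous transcript are flat, so a threefold rise in the ratio implies that Renilla has dropped to about a third of mock, which also explains why an unrelated promoter behaves the same way. Although 35S is called constitutive, its output can fall, hold steady or rise within a day of infiltration with bacteria such as Pseudomonas. Results differ between labs for unknown reasons, so confirm the drop in your own plants.

Check your existing data by plotting Renilla per milligram of protein for mock and infected leaves. If it falls, mix the two extracts equally. A reading near their average points to less active enzyme in the infected tissue, while a much lower one suggests that something in the extract interferes with the assay. For interference, dilute or desalt the extracts and use fresh coelenterazine. Otherwise, Renilla RT-qPCR will distinguish reduced transcript from an effect on the protein.

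To correct the results, report firefly per milligram of protein or per leaf area, with Renilla shown separately. That is reasonable within a stable line, where there is no variation in transformation efficiency to cancel. If you need an internal reference, try a promoter such as UBQ10, first confirming that its output holds steady in infected leaves against mock at each time you measure.

At present, neither promoter shows evidence of induction at 18 hours. Include earlier time points and a known responsive promoter next time, in case you missed a transient peak.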